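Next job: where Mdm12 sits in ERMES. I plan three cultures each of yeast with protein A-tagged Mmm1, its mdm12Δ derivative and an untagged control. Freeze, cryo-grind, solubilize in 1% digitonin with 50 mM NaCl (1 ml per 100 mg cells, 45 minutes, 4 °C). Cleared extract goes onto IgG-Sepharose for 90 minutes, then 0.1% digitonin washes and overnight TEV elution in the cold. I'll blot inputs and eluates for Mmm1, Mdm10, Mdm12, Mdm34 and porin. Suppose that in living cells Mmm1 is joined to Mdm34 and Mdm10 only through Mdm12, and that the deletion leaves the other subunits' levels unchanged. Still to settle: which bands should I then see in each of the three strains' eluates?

I'm picturing the beads catching Mmm1 and TEV releasing it with whatever remains attached. Cold digitonin at low salt is gentle enough that I expect ERMES partners to survive, although recovery may be incomplete. If Mdm12 is the only bridge, deleting it disconnects both Mdm34 and Mdm10 from the bait.

Could those two bind Mmm1 after lysis and disguise the loss? That would require a direct interaction that is unused in cells, yet forms in extract diluted roughly tenfold and survives washing. Solubilization does let proteins from different membranes meet, but it also removes their high local concentration, and nothing here suggests such a bypass. Reassociation through Mdm12 might alter the yield in the tagged wild type, but it cannot occur in the deletion extract, so it wouldn't change the pattern.

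I therefore expect Mmm1, Mdm12, Mdm34 and Mdm10 in the tagged wild-type eluate, with Mdm10 possibly weaker. The mdm12Δ eluate should show Mmm1 alone, with Mdm12 absent and Mdm34 and Mdm10 at background despite normal input bands. The untagged eluate should show none of the four. Porin should appear in every input but be essentially absent from all eluates, and eluted Mmm1 should run faster than its tagged input form because protein A stays on the beads.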